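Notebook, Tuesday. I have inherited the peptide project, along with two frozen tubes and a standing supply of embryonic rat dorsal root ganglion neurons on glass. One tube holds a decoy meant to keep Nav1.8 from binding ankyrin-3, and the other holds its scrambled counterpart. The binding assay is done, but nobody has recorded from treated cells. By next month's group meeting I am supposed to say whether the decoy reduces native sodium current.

Most people would dose the cultures and patch them as they are. I would expect two overlapping groups from that even with a perfect decoy, since the dependence on ankyrin appears only after sensitization or injury. Probably the anchor preserves the extra channels that protein kinase A brings to the surface. I have to create that state myself.

The order matters most. Peptide goes on 24 hours early. Then, as the last thing before recording, each coverslip gets 250 µM 8-Br-cAMP for 30 minutes at 37°C. I cannot stimulate the whole plate in the morning, since the response might fade. I will stagger the starts and give every coverslip the same brief session.

Beforehand, I need a dose that leaves stimulated neurons healthy, and proof that scramble-treated cells respond to cAMP. I will look for that in total sodium conductance, where the increase should be easiest to see.

Most of my effort goes to stimulated decoy and stimulated scramble, alternated on the same days, with small resting groups for both. I will choose somata below 30 µm, use sodium-isolating solutions plus 500 nM tetrodotoxin, and compensate 60–80% of series resistance. I will hold at −70 mV and step for 100 ms to voltages from −60 to +60 mV, 10 mV apart.

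Each cell yields Gmax = Imax/(Vtest − Vrev), meaning peak current density over the driving force at that step. The literature is too slim to trust for variance, so my pilot SD goes into n = 16 × (SD/difference)² per group.

I will write down my smallest meaningful effect now. If the culture-adjusted interval shows a reduction in stimulated cells, the decoy is active. If cAMP worked and the interval rules out my minimum, it fails. Anything else means another round. A drop at rest would send me checking for sick cells or direct channel block.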